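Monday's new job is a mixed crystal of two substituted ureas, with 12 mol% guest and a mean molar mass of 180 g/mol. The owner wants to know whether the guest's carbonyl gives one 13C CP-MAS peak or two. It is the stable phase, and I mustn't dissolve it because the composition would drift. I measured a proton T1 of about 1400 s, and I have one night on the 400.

I'll dry-mill 100 mg with 1.2 mg of anhydrous CuCl2 (1.6 mol%), running the ball mill at 30 Hz for 30 minutes. Even without solvent, the paramagnetic salt can pull T1 down to roughly a second while leaving the polymorph alone. Keeping the sample pristine would limit my night to about two dozen scans, when I could have tens of thousands.

Support for these settings is slim, so I need matching powder patterns before and after; otherwise I'll mill spare material more lightly. Then I'll measure T1 again and pulse every 1.3 T1.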